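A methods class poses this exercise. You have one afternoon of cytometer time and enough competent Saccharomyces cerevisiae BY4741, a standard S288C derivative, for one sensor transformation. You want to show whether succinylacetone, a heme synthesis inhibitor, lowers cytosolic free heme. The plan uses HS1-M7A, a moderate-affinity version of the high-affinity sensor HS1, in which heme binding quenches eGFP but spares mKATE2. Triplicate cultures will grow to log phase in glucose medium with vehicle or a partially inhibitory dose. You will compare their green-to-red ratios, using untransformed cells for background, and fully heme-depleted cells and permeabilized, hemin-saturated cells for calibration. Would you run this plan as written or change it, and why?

With only one transformation, I need the sensor to start somewhere it can move. If it is already empty in untreated cells, lowering heme will show nothing, and if it is saturated, a partial fall will be hidden.

The strain gives me pause, because S288C derivatives carry a defective HAP1 allele, which alters heme-responsive transcription. Could that leave too little heme for the weaker sensor? It doesn't follow from the allele alone. What I know of these sensors is that M7A is partly occupied in the cytosol of this background, roughly a fifth to a half, while HS1 is close to full. That is recalled knowledge, but it argues against switching.

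Is the signal big enough? Suppose occupancy starts at 35% and binding quenches 80% of the green. The ratio then sits at 0.72 of its empty value. A threefold fall in free heme takes occupancy to about 15% and the ratio to 0.88, a rise of over 20%. With ten thousand cells per sample and cultures agreeing within several percent, triplicates should resolve that.

Next I consider lag. Succinylacetone stops new synthesis, so existing heme must be consumed or diluted. But the cultures grow to log phase with the drug, and several doublings of about ninety minutes give ample time. All of that happens before the cytometer afternoon.

Could slower growth fake the result? The ratio cancels sensor abundance, and extra time for the slower red protein to mature would tend to lower green over red, opposing the predicted rise. Porphyrin fluorescence is an unlikely confounder, since the drug acts before porphyrins form. The sensor might buffer some heme, but that should blunt a decrease without inventing one. Permeabilization could shift the saturated endpoint somewhat, which matters more for absolute concentration than for this comparison between intact cells. The two endpoints will also show whether my assumed working range was right.

I find no objection that survives, so I would run the plan as written with HS1-M7A. I am fairly confident that treated cells will show a higher green-to-red ratio, indicating less cytosolic free heme.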